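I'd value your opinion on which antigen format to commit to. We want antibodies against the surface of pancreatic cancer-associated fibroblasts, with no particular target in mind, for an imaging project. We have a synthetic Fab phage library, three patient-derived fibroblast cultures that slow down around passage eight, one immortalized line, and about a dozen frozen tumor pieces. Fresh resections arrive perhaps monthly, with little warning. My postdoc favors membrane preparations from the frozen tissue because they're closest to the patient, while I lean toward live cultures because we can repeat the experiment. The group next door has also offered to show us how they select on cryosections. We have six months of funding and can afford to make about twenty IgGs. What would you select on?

I'd select on the live patient-derived cultures and use the frozen tissue to decide which clones become IgGs. Intact cells present the surface an imaging agent must reach. Tumor membrane preparations also contain other cell types, intracellular membranes and abundant matrix, which could easily dominate the selection. Your postdoc is right that fibroblasts drift in culture, though, so make tissue staining a requirement.

- In month one, bank early passages, check FAP and podoplanin by flow, and obtain normal fibroblasts and normal pancreas sections. Aim to select at passages three to six, using the immortalized line to work out conditions.
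- In month two, run three or four rounds, rotating donors to favor shared antigens. Start with 10¹² to 10¹³ phage and about five million EDTA-lifted cells for two hours at 4°C, increasing from five washes to ten in later rounds. Deplete on blood cells and an epithelial line. Add normal fibroblast depletion only in a parallel arm, since they activate on plastic and may remove useful binders.
- In month three, sequence the outputs and screen about 200 clones by flow. Test the best 40 to 50 unique Fabs on tumor and normal cryosections, costaining for fibroblasts, epithelium and vessels.
- In months four to six, make a dozen IgGs, holding eight slots for a second batch. Confirm binding by flow on fresh resections and identify the best targets by immunoprecipitation and mass spectrometry.

Detect through a tag or direct label on sections, because anti-human secondaries will light up endogenous IgG. Also start cryopreserving dissociated cells from every resection now, so validation doesn't depend on the surgical schedule.

I'd accept your neighbors' offer as the fallback. If the culture binders stain tumors poorly, take the round two output through one round on stroma-rich sections, then recheck on live cells. Sections expose intracellular antigens, so they work best once the pool is already enriched for surface binders.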